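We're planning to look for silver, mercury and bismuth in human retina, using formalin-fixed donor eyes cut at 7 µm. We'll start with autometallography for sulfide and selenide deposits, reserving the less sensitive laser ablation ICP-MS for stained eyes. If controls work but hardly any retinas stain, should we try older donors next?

Your search would have covered only one category of what you're seeking, and a narrow search comes back empty even when other categories are plentiful. Checking groundwater DNA against mainly bacterial contaminant lists, for instance, leaves contaminating archaea unflagged.

Your category is reactive inorganic metal. Ablation has no such restriction, so you might abandon eyes that would give good maps.

Ablate the unstained retinas first. In the brain's locus ceruleus, sparse evidence puts metal, usually silver, in over half of stain-negative cases, probably because form outweighs detection limit. Retina may differ, and pairing the methods on adjacent sections from every eye will tell you. Should both be positive, mapped silver needn't be what stained. Repeat the stain after potassium cyanide pretreatment, which should eliminate grains due to silver.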